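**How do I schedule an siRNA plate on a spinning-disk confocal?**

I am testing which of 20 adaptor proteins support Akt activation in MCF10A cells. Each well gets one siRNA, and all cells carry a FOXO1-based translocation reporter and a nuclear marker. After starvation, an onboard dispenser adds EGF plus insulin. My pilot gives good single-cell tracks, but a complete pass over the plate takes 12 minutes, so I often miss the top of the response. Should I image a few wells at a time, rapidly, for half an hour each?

These traces arise because phosphorylation shifts the reporter out of the nucleus, raising its cytoplasmic-to-nuclear ratio, R. The image cannot tell you which kinase was responsible. When starved MCF10A cells receive EGF plus insulin, export becomes specific to Akt only after about an hour. Other kinases probably contribute before then, although their identities are unconfirmed. A knockdown could therefore suppress Akt and still leave a convincing peak, even after baseline correction.

Keep your 12-minute cycle, record for six hours, and rank the knockdowns on the later plateau.

1. Reserve control wells for no stimulation and for stimulation after vehicle, MK2206 or ipatasertib pretreatment. Titrate each inhibitor to the smallest fully effective dose. Include non-targeting siRNA wells too.
2. Acquire an hour of images before dispensing, and align each well to its own addition time.
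3. From population median changes relative to baseline, compute the resistant fraction for each drug: f(t) = ΔR_inhibitor(t)/ΔR_vehicle(t). Expect the drug wells to show a hump lasting roughly an hour and then stay low.
4. Open the scoring window when both fractions have settled around zero. A window of 90-360 minutes is a sensible starting plan, but let your controls decide, because the timing may not transfer between reporter designs.
5. For cells that divide, discard everything from about 75 minutes before the abrupt mitotic fall in R, which reflects morphology.
6. Subtract each cell's baseline median from its window median. Summarize by well and compare with the non-targeting wells.
7. Confirm that inhibited wells score around or below unstimulated ones. In a spare stimulated well, add inhibitor during the plateau and check that R drops.
8. Look for traces crowded against an upper limit. Strong stimulation can compress differences for 4-8 hours, so you may need less growth factor or a longer movie.

An adaptor needed only for initial activation could escape this screen. Test that possibility by measuring Akt or PRAS40 phosphorylation at early times.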